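An electrophysiologist would naturally assume that a brain slice with a steady baseline is ready for testing. Yet in rat slices, the capacity to weaken synapses takes hours to appear, and longer in old animals, possibly because resting calcium changes. Test at four hours and old tissue seems deficient. Test at six and it has nearly caught up.

Now consider morpholinos, synthetic molecules that alter RNA splicing. In flat cultures they peak within days, but in mature retinal organoids their effect can climb for weeks, possibly through slow entry and RNA replacement. Read early, a good one gets rejected. The mechanisms needn't be related. In each case, a familiar timetable stops the observation before the change has happened.

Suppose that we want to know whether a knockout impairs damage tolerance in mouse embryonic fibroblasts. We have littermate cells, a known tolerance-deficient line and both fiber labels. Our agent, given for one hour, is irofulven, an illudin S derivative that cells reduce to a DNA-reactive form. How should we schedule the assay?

Here too, something must happen inside the sample before there is anything to see. The second label is our test stimulus, and shortened tracks are our emerging response. In human fibroblasts, illudin S takes hours after washout to show its effect, probably because of activation. We should suspect the same here, in which case prompt labeling could clear a gene that really matters.

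Put a 30-minute CldU pulse before treatment, and plan on about three drug-free hours before an equal IdU pulse. Let the tracks separate, and compare their median lengths, because the delay matters more than continuity. Since both drug and cells differ, first pilot gaps of zero, one and three hours with matched vehicle controls. We aren't seeking a plateau, as in the slices, because long waits may bring fork collapse. Choose the shortest gap that clearly distinguishes the deficient line from wild type.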